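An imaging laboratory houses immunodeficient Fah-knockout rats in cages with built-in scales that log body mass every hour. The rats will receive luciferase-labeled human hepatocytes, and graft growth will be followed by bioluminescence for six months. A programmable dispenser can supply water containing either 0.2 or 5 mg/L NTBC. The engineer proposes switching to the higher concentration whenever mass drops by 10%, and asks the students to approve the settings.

Question 1. Does hourly weighing ensure timely rescue?

No. Weight reflects liver injury unreliably in these rats, however often it is sampled.

Question 2. What should the dispenser do?

It should repeat 7 days at 0.2 mg/L and 4 days at 5 mg/L, beginning one week before transplantation. These settings rest on limited evidence, so verify them in ungrafted animals beforehand.

Question 3. When may staff override it?

They may rescue early for weight loss or illness. They must never postpone rescue, because stretching the low-dose phases to nine days can kill roughly half.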